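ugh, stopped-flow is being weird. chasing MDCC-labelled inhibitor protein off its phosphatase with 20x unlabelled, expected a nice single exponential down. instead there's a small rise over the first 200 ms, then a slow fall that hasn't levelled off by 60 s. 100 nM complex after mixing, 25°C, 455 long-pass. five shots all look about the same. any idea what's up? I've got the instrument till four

My best bet is that the slow fall is your real dissociation, and 60 s is simply too short. Tight phosphatase inhibitors can take many minutes to come off. The rise is probably separate: either a mixing artefact, the complex readjusting after dilution, or unlabelled inhibitor binding transiently before the labelled one leaves.

First, take one 10 minute shot with a split or logarithmic time base to see the timescale. Then mix complex against the exact buffer your competitor is in, recording for just as long. If the rise disappears, it depends on the competitor, suggesting a ternary complex. If it stays, shoot labelled inhibitor alone against that buffer. A rise there points to mixing, so match glycerol, salt and temperature between syringes and flush well. A rise only with complex suggests a response to dilution, which should shrink at higher concentration.

Let that inhibitor-only shot run long too, as your bleaching control. If it falls much like the chase, narrow the excitation slits or close the shutter between readings. Also check that it starts dimmer than the complex at the same label concentration and settings. The free protein gives the dye its own environment, so if it's brighter, release would show as a rise.

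Next, repeat the chase at 40x and, if you can spare it, 100x. An unchanged slow rate means you have the off-rate. A rate that keeps climbing suggests the competitor is helping to pull the inhibitor off, in which case collect several concentrations and extrapolate to zero. A rise that also speeds up supports that explanation.

If time gets tight, prioritise the long chase and short control shots, since only the fast phase needs this instrument. You can follow the slow one after four by hand mixing in an ordinary fluorimeter, exciting at about 430 nm and reading at 465 nm. Collect at least five half-lives, and measure 100 nM free labelled inhibitor plus competitor for the expected endpoint. Fit from about 1 s onwards, and don't trust a rate from the existing traces, because without a plateau it is poorly constrained.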